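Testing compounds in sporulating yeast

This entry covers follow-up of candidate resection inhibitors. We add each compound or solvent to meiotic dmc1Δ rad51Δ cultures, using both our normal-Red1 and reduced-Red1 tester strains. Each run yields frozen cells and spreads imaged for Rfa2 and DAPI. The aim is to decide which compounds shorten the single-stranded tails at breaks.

1. Include treated and untreated rad50S versions of both testers. Their unresected breaks reveal staining unrelated to resection.
2. Record large RPA clumps in DAPI-poor areas separately. They arise without resection and favor low-Red1 cells, so nuclear totals could hide real inhibition.
3. Quantify chromosomal foci and tracks outside clumps, keeping affected nuclei to avoid selection bias. Expect rad50S values near baseline.
4. Compare clump frequency with solvent controls, because compound effects on clumping are unknown.
5. Call hits from hotspot Southern blots, checking break levels too, because masked fluorescence is not a validated resection assay.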